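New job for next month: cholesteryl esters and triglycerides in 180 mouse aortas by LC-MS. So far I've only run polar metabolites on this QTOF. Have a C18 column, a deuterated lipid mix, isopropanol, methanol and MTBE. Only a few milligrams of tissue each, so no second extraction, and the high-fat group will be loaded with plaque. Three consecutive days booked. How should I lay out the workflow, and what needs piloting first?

I'd use MTBE extraction and positive-mode C18, piloting dilution first because plaque cholesteryl esters may saturate the detector while controls barely register.

1. Practise on spare control and high-fat aortas, checking linearity, recovery, carryover and 24-hour tray stability. Cooling might bring esters out of solution in the richest extracts, so if their raw areas fall but recover on warming and mixing, try a 20 °C tray or dilute. Confirm your mix contains both a labelled cholesteryl ester and a labelled triglyceride.

2. Trim surrounding fat carefully, since it swamps aortic triglycerides. Weigh, add standards at the piloted level, and homogenise in 225 µL methanol. Shake with 750 µL MTBE, add 190 µL water, spin and collect the upper layer.

3. Split into glass vials and freeze a reserve at -80 °C. Dry the working portion and redissolve in 1:1 isopropanol/methanol. Finish extracting before your booking.

4. Get acetonitrile and ammonium formate. Run 60:40 acetonitrile/water to 90:10 isopropanol/acetonitrile, both with 10 mM formate, at 55 °C, with the tray at 15 °C if the pilot shows no loss. Quantify ammonium adducts, keeping the source gentle because cholesteryl esters readily fragment to m/z 369.35.

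5. Randomise, load daily, and run a pooled QC every ten samples, plus blanks and calibrants. About 230 injections at 15 minutes take 58 hours, leaving time for dilutions.

If carryover persists, lengthen the wash or alternate small blocks of each group with blanks between. With one standard per class, report individual species as semi-quantitative.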